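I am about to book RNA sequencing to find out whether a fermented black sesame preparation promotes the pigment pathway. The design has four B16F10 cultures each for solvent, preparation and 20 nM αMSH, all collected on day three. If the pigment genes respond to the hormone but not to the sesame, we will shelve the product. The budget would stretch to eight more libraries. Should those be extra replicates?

Spend them on two new groups: a trace of αMSH, and that trace plus sesame. Pure B16F10 cultures are missing their keratinocyte input, so a preparation that enhances it can leave pigment genes flat however deeply you sequence, even with a successful hormone control.

Use a qPCR pilot, starting near 0.2 nM, to find the largest αMSH dose with no effect of its own. After sequencing, contrast the two new groups and test the sesame-by-αMSH interaction for Mitf, Tyr and Tyrp1. Make your shelving decision after seeing that comparison.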